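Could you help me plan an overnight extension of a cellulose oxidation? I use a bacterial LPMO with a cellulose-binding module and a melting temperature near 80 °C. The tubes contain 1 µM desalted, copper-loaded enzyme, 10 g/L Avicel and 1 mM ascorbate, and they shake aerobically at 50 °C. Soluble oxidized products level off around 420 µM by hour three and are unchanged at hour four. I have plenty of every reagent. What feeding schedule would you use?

Plan on a second 1 µM dose of enzyme with nothing else, and confirm that choice on a small scale.

An LPMO can stop working 30 °C below its melting temperature, probably from oxidative self-damage, while usable ascorbate and cellulose remain. At roughly one ascorbate per cut, your soluble products account for under half of your supply, although other reactions take some too. Feeding more along with the enzyme can reduce your yield. Excess peroxide is the likely reason, but that is inferred, and the penalty varies between enzymes.

1. Divide a stalled, well-mixed reaction among five tubes, and leave one untouched.
2. Give the others enzyme, ascorbate, both, or Avicel with ascorbate, using your starting doses.
3. Shake for about 20 hours, filter, and treat the soluble fraction with endoglucanase.
4. Measure oxidized dimers and trimers by chromatography, correct for added volume, and subtract the untouched tube.

Recovery with enzyme alone, but none without new enzyme, identifies inactivation. Schedule ascorbate only if it improves on enzyme alone, and repeat the check before each later feed.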